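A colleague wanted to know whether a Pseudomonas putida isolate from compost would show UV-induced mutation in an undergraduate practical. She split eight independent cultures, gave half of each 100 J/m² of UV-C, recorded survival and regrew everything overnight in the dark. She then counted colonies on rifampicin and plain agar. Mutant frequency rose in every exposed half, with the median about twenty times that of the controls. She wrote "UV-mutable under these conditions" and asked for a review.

Her conclusion stands. The concern with a lone exposure of 100 J/m² arises when it yields little or no induction. A sensitive strain may then have lost its mutants through heavy killing, and gentler exposures are needed before anyone calls it unresponsive.

Here the frequency rose clearly in every culture. An overly harsh dose may understate a response, but that does not undo a clear positive. She only needs to know whether the demonstration works, so extra doses would not change her decision.

She can finish the ordinary analysis. For each sample, she should tabulate resistant cells divided by viable cells, corrected for dilution. She should then report the exposed median divided by the control median, with a signed-rank test on the eight pairs, the dose and the recorded survival. The class protocol should keep her medium, cell density and liquid depth, so that students deliver the same exposure.

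The handout should not call twentyfold the strain's maximum or credit a particular polymerase, because she tested neither claim. The practical can go ahead as designed.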